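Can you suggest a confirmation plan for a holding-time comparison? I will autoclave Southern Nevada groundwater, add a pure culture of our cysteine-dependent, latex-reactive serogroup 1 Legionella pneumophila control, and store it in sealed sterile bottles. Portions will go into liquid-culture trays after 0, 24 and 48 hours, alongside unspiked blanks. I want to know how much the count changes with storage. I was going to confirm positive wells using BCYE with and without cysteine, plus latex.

Cysteine plates and latex identify L. pneumophila through two traits, its need for cysteine and its surface antigens, so they work when the culture in the well shows those traits. In Legiolert-enriched Southern Nevada groundwater with its native bacteria, some wells containing the species grow weakly without cysteine and fail latex. Those need mip qPCR or MALDI-MS on the well fluid. The cause could be an atypical strain, or a latex-nonreactive strain sharing the well with a lookalike.

Your water is autoclaved, which kills both kinds of candidate. The only organism going into it is a control that needs cysteine and reacts with latex, so your usual confirmation is right.

1. Let the water cool, add the control, mix well and divide it among replicate bottles for each holding time. Store them at the temperature your real samples experience.
2. At each time, set up trays from the spiked bottles and the blank, keeping the sample volume and procedure the same. Seal and incubate according to the manufacturer's instructions.
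3. Count the positive large and small wells, look up the most probable number and apply any dilution factor.
4. Sample your customary number of positive wells. Streak each onto BCYE with cysteine and BCYE without it, and incubate the pair together for your standard period.
5. Read the plates. Expect typical colonies on the complete medium and no growth on the cysteine-free medium.
6. Test colonies from the complete medium with latex, using the kit's normal controls. Expect agglutination with the serogroup 1 reagent, and record those wells as confirmed.
7. Convert the counts to log10 values and subtract the time-zero mean from the means at 24 and 48 hours.

Go ahead with paired plates and latex, and report those two differences, with their confidence intervals, as the effect of storage.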